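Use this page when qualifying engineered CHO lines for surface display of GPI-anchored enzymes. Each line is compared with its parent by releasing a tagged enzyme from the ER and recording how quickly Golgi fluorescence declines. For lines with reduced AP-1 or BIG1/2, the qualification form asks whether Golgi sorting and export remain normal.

1. Test both lines with and without 10 µM nocodazole, maintained from four hours before release. Microtubule-dependent tubules can otherwise empty the Golgi despite failed sorting.
2. Confirm that the parent still exports, since it provides the baseline.
3. Divide the engineered line's exit time constant by the parent's in each condition. A larger ratio in nocodazole suggests a hidden defect.
4. Co-release VSVG with microtubules intact, because shared tubules suggest missorting.
5. Complete both checks before signing. Evidence comes mainly from HeLa cells, so CHO behavior needs testing.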